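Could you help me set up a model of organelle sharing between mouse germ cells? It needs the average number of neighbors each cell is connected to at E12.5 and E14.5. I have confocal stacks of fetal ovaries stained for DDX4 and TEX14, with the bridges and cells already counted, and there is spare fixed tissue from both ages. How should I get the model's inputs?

Entering those counts would make your E12.5 cells look about half as connected as they are. TEX14 builds up after bridges form, marking roughly half at E12.5 and about nine in ten at E14.5, so the model would inherit a false rise.

Stain the spare tissue for RacGAP, TEX14 and DDX4. With TEX14 hidden, count RacGAP rings joining two germ cells (B) and germ cells (N) in the same volume. Give the model 2B/N, since each bridge serves two cells. Afterward, record the TEX14-positive fraction separately as maturity, which also checks those approximate proportions in your material.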